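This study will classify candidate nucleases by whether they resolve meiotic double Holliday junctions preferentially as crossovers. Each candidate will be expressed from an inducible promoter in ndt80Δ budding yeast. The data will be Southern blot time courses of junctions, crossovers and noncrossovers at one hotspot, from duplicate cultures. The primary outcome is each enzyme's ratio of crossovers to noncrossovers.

Subtracting an uninduced culture is the natural first choice, but it can create false crossover bias. Arrested cells continue forming breaks, and nucleases probably divert young intermediates that would have yielded noncrossovers.

We will therefore let junctions accumulate normally, halt breakage by Rec104 anchor-away at 80–85% full synapsis, and induce about an hour later. A run will qualify only if junctions and both products plateau with rapamycin alone. Otherwise, we will check depletion and delay induction. The outcome will be crossover gain divided by noncrossover gain after induction, and only strong biases will be interpreted.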